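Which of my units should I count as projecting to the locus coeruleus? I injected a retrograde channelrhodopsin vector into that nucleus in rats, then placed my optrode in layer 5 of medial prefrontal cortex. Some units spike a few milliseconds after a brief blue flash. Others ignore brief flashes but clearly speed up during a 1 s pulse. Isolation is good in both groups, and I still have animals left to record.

Most people would start by keeping only the units that lock tightly to brief flashes, and that is the right choice for your experiment.

You may have heard that this throws away real cells in locus coeruleus work. That concern arises when you record within the nucleus and the opsin is confined to noradrenergic neurons. They charge slowly and seem to inhibit their neighbours, so even a late increase suggests direct activation. Labs have had mixed results with that reasoning, and anyone using it should check it in their own preparation.

Your electrode is in cortex. The labelled cells are pyramidal neurons that excite other cells nearby, so a second of light can easily recruit a neuron with no opsin. You need timing to tell them apart.

1. Record a couple of minutes of baseline to establish each unit's spontaneous rate and waveform.
2. Deliver many brief pulses, for example a hundred of 2–5 ms, with time for recovery between them. Use moderate power to limit network recruitment.
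3. Measure first-spike latency, jitter and spike probability, and compare the early response with equivalent windows without light.
4. Require reliable spikes within a few milliseconds, with jitter around a millisecond or less. Pilot the exact cutoffs and fix them before looking at your main outcome.
5. Confirm that evoked and spontaneous waveforms match and that the unit follows a short pulse train. An opsin-free animal will help you recognise light artefacts.
6. Where a cell's identity is crucial, stimulate its axon at the target and test for collision with spontaneous spikes, since fast synaptic responses can occasionally pass timing criteria.

Leave your second group out of the identified population. Some may be weakly expressing projection neurons, but these responses cannot distinguish them from synaptically driven neighbours. Avoid calling them non-projecting, too, because retrograde labelling is incomplete.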